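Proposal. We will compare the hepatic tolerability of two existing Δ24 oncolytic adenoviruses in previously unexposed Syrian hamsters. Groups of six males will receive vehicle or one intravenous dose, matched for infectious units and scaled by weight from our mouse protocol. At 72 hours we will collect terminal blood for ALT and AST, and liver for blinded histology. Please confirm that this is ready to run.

Review. The design takes a single snapshot of a response that may come in two waves. Wherever a signal rises and subsides, a normal value can mean that nothing happened, that the damage is over, or that it has yet to begin.

In mice, these viruses can raise liver enzymes at about 12 hours, probably because incoming capsids kill the liver's resident macrophages. Both the enzymes and the macrophage numbers can recover by day three. A separate, sometimes severe injury at 48–72 hours is linked to viral gene expression. Your necropsy addresses only the latter, so it could rate two vectors equally mild when one is much harsher on the first day. For hamsters this is a suspicion, and even in mice laboratories disagree about the pattern.

Please revise the plan to include an early and a late bleed, since normal enzymes at one time cannot establish tolerability. First pilot both vectors against vehicle at 6, 12, 24, 48 and 72 hours, staggering animals to respect blood volume limits. This should show whether the mouse times of 12 and 48–72 hours transfer. Add LDH, because ALT may not separate vectors early, and record particle doses, because equal infectious doses can carry unequal amounts of capsid. Then sample every group in both windows.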